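Dear student,

Staining for the protein MYO7A is meant to show how many hair cells survive in cultured inner ear tissue. High doses of cisplatin defeat it: the protein almost vanishes, probably because its synthesis stops, while the cells stay put. Microscopists must count actin bundles and intact nuclei instead.

Virologists testing drugs against a fluorescent, cell-fusing virus also need a second way of looking. Cells dying of infection stop glowing and pass for uninfected, but those still attached can be found as clumps of nuclei. In each case, the insult removes the very sign used to tally its effects.

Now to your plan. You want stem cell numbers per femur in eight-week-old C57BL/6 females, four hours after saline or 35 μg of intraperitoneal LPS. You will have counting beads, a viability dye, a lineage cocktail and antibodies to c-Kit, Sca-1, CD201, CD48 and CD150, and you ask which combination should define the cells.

You too will be identifying cells by their products just after disturbing them, and any cell that withdraws a required product will look absent. LPS is your cisplatin, and CD201 your MYO7A or viral glow. Requiring it would make you report a depletion that never happened. Stem cells have no telltale shape in a cytometer, however, so your independent view has to come from other markers.

Which ones to trust is a matter of observation. CD201 falls steeply within four hours of LPS, while conventional counts stay level under your conditions, on the limited evidence available. So although inflammation can induce Sca-1, don't swap it for CD201, or add CD201 for purity. Gate live singlets, lineage-negative, c-Kit⁺ Sca-1⁺, then CD48⁻ CD150⁺, and count against your beads. Overlay Sca-1 and c-Kit between groups to check for shifts. Then report CD201 within that gate as its own result, using a fluorescence-minus-one control to place the boundary.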